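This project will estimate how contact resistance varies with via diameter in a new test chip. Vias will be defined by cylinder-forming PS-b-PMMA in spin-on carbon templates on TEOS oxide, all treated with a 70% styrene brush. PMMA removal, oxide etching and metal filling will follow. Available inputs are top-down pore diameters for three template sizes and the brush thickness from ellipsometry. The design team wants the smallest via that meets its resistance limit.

We will establish that the vias open before attributing resistance to diameter. Brushed oxide may remain PMMA-wetting beside PS-wetting carbon, collecting a PMMA layer topped by tens of nanometers of PS that top-down images miss. Brushed coupons of both materials will be annealed with lamellar PS-b-PMMA at 1.25 periods, alongside bare oxide as a PMMA-wetting reference. Islands on carbon with holes on oxide will predict plugs. Cross-sectional TEM will give each template size's residue. Directional oxygen etch time will equal thickness divided by in-hole rate, plus overetch, within the mask budget. Resistance fits will use diameters measured in the etched oxide.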